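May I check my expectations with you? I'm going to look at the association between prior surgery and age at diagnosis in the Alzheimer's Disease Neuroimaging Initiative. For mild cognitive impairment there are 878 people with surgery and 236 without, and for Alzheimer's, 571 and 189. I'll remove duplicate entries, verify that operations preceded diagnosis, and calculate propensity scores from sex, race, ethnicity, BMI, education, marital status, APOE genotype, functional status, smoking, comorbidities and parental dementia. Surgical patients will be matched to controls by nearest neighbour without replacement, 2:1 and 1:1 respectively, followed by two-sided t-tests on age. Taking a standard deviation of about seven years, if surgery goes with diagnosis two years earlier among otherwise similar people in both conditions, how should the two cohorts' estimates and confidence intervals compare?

Let's start with who survives matching. Controls are the scarce group, so 2:1 must mean two surgical patients per control. That gives us at most 472 versus 236 for mild cognitive impairment, and 189 versus 189 for Alzheimer's. With a seven-year standard deviation, the standard errors are about 0.56 and 0.72 years.

Now suppose we got a wrong answer despite clean records and verified dates. Working backwards, we would suspect the matching, since a nearest neighbour need not be a close one. To erase two years, the remaining imbalance must be worth nearly 0.3 standard deviations of age. A covariate left 0.1 standard deviations apart and correlated with age at 0.3 contributes only about 0.2 years, so we would need many, all pointing the same way. With 3.7 and 3.0 surgical candidates per control, that is unlikely given reasonable overlap. We should select surgical matches for each control and inspect the balance, because software that starts from the highest-scoring surgical patients can exhaust the controls on poor matches.

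We might also worry that people diagnosed later have had longer to accumulate operations, which checking the order of dates would not reveal. That would tend to make surgical patients look older at diagnosis, and it limits any causal reading. Here, though, we are taking the two-year association as given, so it does not alter the calculation.

We should therefore expect both estimates to be near two years earlier, with 95% intervals of roughly 0.9 to 3.1 years for mild cognitive impairment and 0.6 to 3.4 years for Alzheimer's. The Alzheimer's interval is about 30% wider, and power is roughly 79%, against 95%. Both will probably exclude zero, but Alzheimer's would miss significance about one time in five, which would not by itself show that the association differs between the conditions.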